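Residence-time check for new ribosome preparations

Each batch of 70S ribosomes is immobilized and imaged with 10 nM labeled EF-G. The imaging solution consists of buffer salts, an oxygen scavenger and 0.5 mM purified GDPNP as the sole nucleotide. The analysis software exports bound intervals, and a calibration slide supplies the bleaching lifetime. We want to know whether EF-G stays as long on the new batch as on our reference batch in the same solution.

This solution contains no GTP. When GTP accompanies GDPNP, bound EF-G appears to escape through nucleotide exchange, making its dwell depend on the mixture and calling for a ratio series. Rescue by GTP cannot happen here, so measure the one condition as usual.

1. Image both batches with the same solution, temperature and laser power, so that differences can be attributed to the ribosomes.

2. Aim for a bleaching lifetime about ten times the dwell, and record for many dwell lifetimes, so that most events end in real departures.

3. Mark intervals cut off by the last frame as censored, because discarding them biases the estimate downward.

4. Fit an exponential by maximum likelihood. Add a second component only if the data require it, since needless parameters weaken the comparison.

5. Apply 1/τ = 1/τobserved − 1/τbleach, because dye loss adds to the apparent departure rate.

6. Compare the corrected lifetimes and their confidence intervals. Accept agreement within the reference batch's repeat-to-repeat variation, since the assay cannot resolve smaller differences.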